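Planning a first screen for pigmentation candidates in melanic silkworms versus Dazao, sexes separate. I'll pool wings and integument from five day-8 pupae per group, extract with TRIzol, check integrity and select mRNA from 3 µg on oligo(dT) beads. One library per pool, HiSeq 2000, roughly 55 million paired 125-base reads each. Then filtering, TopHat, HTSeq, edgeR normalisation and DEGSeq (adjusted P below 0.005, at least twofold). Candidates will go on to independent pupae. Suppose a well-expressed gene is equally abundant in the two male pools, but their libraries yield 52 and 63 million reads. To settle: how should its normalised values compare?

Let's give our gene 100 reads per million in both pools. Assuming similar assignment rates, we get about 5,200 and 6,300 counts, a raw difference of 21%. Dividing by the effective library sizes removes that difference. Counting noise at this depth is only about 2% on the ratio.

Could preparation or processing create a difference that survives? Oligo(dT) selection favours 3′ ends in degraded RNA, but we check integrity and treat both pools alike. The gene's length and GC content are essentially the same in each, so those biases largely cancel. Strain variants could reduce TopHat alignment for an unusually divergent gene, but we would need to lose about half its reads in one strain to reach our cutoff. That is unlikely for a typical gene.

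We might also worry that a few abundant cuticle transcripts take a larger share of one library, depressing everything else. The TMM normalisation in edgeR is designed for this and works provided most genes are unchanged, which is reasonable for matched tissues and stages. We just need to carry those scaling factors into DEGSeq.

So we expect approximately equal normalised values, about 100 counts per million each in our example, with a ratio near one and a log2 fold change near zero. Small technical differences may remain, but the gene should fall well short of twofold and stay off the candidate list.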